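**Add agonist before a potentiating nanobody, then inspect every pocket**

In cryo-EM samples of α3β3γ2 GABAA receptors, adding the potentiating nanobody α3NB83 before GABA leaves one of the two agonist pockets closed but without visible GABA density. That pocket belongs to the β subunit the nanobody touches, even though the nanobody binds away from both pockets. Adding GABA first gives density in both. If you assume that saturating agonist fills every uncovered pocket, you could model two ligands where the map supports only one.

1. Preincubate the receptor with 200 µM GABA, then add 5 to 7 µM nanobody. The nanobody still binds in this order.
2. Identify every subunit the nanobody touches, including minor contacts, and give those subunits' pockets particular attention.
3. Inspect each pocket. A workable method is to choose a contour that shows strong agonist density in one pocket, then view the other at the same level. Missing density does not rule out low occupancy.
4. Model agonist only where density supports it. A pocket can lack GABA density even when its lid, loop C, is closed and the backbone closely matches a GABA-bound reference.

The likely explanation is that the nanobody tilts the β subunit and shuts loop C before GABA arrives, but blocked entry is not established. GABA might instead enter and show up poorly because of local disorder or variation between datasets, although the other pocket and the GABA-first map weigh against this.

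To add binder first or use another system, split one preparation into replicate binder-first and agonist-first samples, with silent-binder and nonspecific-binding controls. Measure binding of the same agonist, radiolabeled, without washing, matching your grid concentrations and times. Reproducibly lower binder-first binding, down to about half, indicates real occupancy loss, so add agonist first. If binding is equal, reassess map quality before calling a pocket empty. If background forces a lower agonist concentration, stay near saturation; any deficit then may not apply to grids.

The effect is known for this one nanobody at 200 µM GABA, with engineered receptors in nanodiscs, where the channel gate stays closed in either order. It is not established for other potentiators, receptors, agonist concentrations or cell membranes. On cells, this nanobody potentiates when applied with GABA and leaves no lingering effect after washout, but neither property tests whether adding it first excludes GABA.

With saturating GABA and only the silent binder α3NB77, the usual expectation of filled pockets is right. When every pocket shows clear agonist density, model them all as occupied, whatever the order. If you want the fully occupied complex, add agonist first and confirm each pocket.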